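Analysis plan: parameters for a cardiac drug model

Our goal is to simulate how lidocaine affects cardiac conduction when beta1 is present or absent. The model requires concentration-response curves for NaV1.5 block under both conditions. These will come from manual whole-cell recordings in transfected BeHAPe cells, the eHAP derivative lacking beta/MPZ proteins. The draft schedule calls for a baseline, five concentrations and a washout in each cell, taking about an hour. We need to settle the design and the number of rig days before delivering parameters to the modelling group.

A block measurement requires a tight seal throughout, and BeHAPe cells keep good morphology for only about 30 minutes in bath solution. They also bleb after fresh medium or trituration, so routine preparation may prevent sealing entirely.

We will first protect the membranes. More than a week ahead, we will start cultures in IMDM with 10% serum, collecting the medium seven days after confluence for 0.22 µm filtration and storage at 4°C. On the eve of recording, Versene-lifted cells will be washed and taken up in this conditioned medium, strained through 10 µm mesh with very little pipetting, and plated sparsely in it across many dishes.

The hour-long sequence will be shortened. Each dish will enter the bath separately and supply one cell, with sealing, stabilization, baseline and one concentration completed inside the window. We will calculate block as 1 − (drug current/baseline current) and fit each curve across cells.

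The benefit of this handling is partial and unquantified, so rig days will equal the required cells divided by our pilot's daily yield.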